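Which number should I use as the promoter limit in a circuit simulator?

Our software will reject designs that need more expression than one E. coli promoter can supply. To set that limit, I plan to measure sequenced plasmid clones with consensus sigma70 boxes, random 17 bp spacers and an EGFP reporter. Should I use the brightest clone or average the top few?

First compare your library with the same pool cloned without boxes and with a 15 bp spacer library. Count colonies from matched DNA and competent cells, and check motif frequencies by position against the controls and chance.

Designs like yours yield skewed clones, bright and dim alike. That's established for mVenus on p15A, so test yours. Averaging cannot restore missing variants, and don't rely on weaker translation to preserve them.

If only your library is skewed, treat it as selected. Enter its top value as a lower bound, and don't reject designs as impossible for exceeding it.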